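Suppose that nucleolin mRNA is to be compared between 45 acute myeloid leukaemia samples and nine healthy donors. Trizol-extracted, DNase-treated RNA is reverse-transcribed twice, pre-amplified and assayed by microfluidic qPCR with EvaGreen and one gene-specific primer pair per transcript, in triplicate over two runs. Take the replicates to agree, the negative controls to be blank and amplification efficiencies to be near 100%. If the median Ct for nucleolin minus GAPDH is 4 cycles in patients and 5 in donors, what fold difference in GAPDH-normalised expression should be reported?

The ΔΔCt is 4 − 5 = −1, so with a doubling per cycle, patients have twice the normalised expression of donors.

Could the primers produce that difference? Both groups use the same pairs, so a constant amplification bias cancels, and efficiencies near 100% justify the doubling assumption. An off-target product would have to rival nucleolin, an abundant transcript only four to five cycles behind GAPDH, and also differ between groups. That is unlikely with gene-specific primers, while DNase treatment and blank controls argue against genomic DNA and primer dimers.

The calculation holds. Report median GAPDH-normalised nucleolin expression as twofold higher in patients than in donors.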